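Mitochondria and plastids both glow in a leaf where a tiny membrane protein and its partner carry complementary fragments of a fluorescent protein. Exchange the fragments, and the mitochondrial signal can vanish while the plastids stay lit, possibly because a tag masks an address signal.

Geneticists face a similar disappearance. A premature stop codon can leave a short peptide that apparently still does the whole protein's job. Tagging that peptide for detection can inactivate it, perhaps by upsetting its folding or location, so the mutation is mistaken for a complete loss.

Each time, an absence created by the label is attributed to biology.

**Worked case**

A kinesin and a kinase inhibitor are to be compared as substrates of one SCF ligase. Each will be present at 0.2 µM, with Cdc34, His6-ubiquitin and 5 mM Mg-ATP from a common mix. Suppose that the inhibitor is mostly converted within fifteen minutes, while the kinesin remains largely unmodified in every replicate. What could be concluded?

Here too, a missing signal would be seen only through a labelled molecule. The inhibitor corresponds to the glowing plastids, showing that the system works somewhere. The kinesin, like the peptide, might perform well without the tag. His6-ubiquitin can selectively suppress an SCF substrate, although the evidence is narrow and the cause unsettled. The inhibitor would therefore count as a substrate, but the apparent preference could be false.

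Retest both proteins with His6-tagged and untagged ubiquitin, each at 75 µM, changing nothing else. If only the kinesin improves, redo the ranking untagged. If both improve similarly, suspect a general fault in the tag or stock. If neither improves, investigate E2 choice, folding, ligase binding and priming modifications.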